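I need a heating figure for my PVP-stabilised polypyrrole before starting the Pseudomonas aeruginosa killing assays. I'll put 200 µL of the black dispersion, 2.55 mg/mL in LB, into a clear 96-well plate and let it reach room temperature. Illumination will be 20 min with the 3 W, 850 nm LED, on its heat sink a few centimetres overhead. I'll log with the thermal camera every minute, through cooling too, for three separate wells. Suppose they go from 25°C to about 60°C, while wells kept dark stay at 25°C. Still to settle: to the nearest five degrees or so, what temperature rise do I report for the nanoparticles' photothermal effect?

The measured rise is 35°C, but dark wells don't tell me how much illuminated LB would warm without particles, so I need to estimate that share.

Water absorbs weakly at 850 nm, roughly 4% per centimetre, and 200 µL in this plate is about 0.6 cm deep. The broth would therefore take up only 2–3% of the light. LB's yellow colour comes from absorption at much shorter wavelengths, and clear polystyrene absorbs little here. By contrast, black polypyrrole at 2.55 mg/mL should absorb nearly everything entering the well. If that gives 35°C, the same light should warm plain broth by roughly 1°C.

Could the LED's own waste heat add much? It dissipates around two watts, but that goes mainly into the heat sink, whose warm air rises away from the plate. Across a gap of a few centimetres, I'd expect perhaps another degree. These background effects would have to total around three degrees to alter the rounding, and far more to challenge the attribution to the particles. An illuminated LB well would document that small baseline easily.

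I would report a photothermal rise of about 35°C, from 25°C to about 60°C, specifying 200 µL at 2.55 mg/mL in LB, 20 minutes at 850 nm, and the LED distance used.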